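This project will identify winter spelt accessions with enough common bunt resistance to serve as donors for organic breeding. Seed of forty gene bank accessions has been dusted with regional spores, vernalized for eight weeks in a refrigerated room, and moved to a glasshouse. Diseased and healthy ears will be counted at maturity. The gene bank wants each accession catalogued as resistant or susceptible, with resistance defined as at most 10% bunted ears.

Catalogue ratings will rest on field incidence. Glasshouse counts will only provide a rough ranking and identify strong resistance, because extended chilling followed by indoor growth can push field-resistant material beyond 10% while checks look normal.

All accessions, plus resistant and susceptible checks, will receive the same spore batch at about 0.75 g per 100 g of dehulled seed. Plots of roughly 140 plants will be sown in at least two randomized blocks, in soil at 5–10 °C, in two successive autumns.

The endpoint is 100 × ears with any bunted spikelet / all ears. Passes require about 50% or more in the susceptible check. Accessions repeatedly above 10% will be rated susceptible, and those consistently at or below it resistant. Ambiguous entries will get another field season.

Entries failing only under glass will be retained, flagged, and recommended for combination with other resistance. Those that also fail to overwinter will remain unrated.

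This precaution rests on limited bread wheat evidence, so we will compare both verdicts for each accession, without applying a common correction. Ratings will cover this inoculum only.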